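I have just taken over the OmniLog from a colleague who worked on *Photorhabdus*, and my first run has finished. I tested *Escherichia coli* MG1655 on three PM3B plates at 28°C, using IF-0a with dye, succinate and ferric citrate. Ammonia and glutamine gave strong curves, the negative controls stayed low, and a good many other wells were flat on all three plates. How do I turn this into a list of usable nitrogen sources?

Score the run as it stands. Your colleague's organism needs special handling because IF-0a is reported to inhibit it and it seems unable to use inorganic nitrogen. You inoculated *E. coli*, which has neither difficulty, so there is no reason to change fluids. Keep ammonia as your positive control. Overlay each substrate's curves on the corresponding no-nitrogen curves, and list those that are clearly higher on all three plates. Record flat wells as showing no detectable respiration under these conditions, and use cultures to confirm growth wherever that matters.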